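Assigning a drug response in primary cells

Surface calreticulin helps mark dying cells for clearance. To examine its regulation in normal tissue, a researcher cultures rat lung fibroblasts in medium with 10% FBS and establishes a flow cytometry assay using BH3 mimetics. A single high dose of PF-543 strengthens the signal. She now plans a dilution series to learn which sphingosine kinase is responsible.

The series should be run in 5% delipidated FBS from the outset, on rinsed cells, with ordinary FBS alongside. Ordinary serum carries sphingosine-1-phosphate, which may bypass inhibited SphK1, so a micromolar requirement there cannot establish SphK2 involvement. Using a submaximal stimulus in each medium, calculate enhancement as the signal with stimulus plus PF-543 divided by the signal with stimulus alone. Enhancement at 100 nM supports SphK1 inhibition being sufficient in that medium. Because the bypass is not firmly established, test it by adding back albumin-bound sphingosine-1-phosphate.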